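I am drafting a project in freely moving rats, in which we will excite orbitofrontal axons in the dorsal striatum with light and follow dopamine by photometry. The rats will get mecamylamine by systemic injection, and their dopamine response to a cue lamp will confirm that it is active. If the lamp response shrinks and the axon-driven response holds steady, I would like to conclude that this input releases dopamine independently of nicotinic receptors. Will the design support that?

It will not do so alone. In awake mouse dorsomedial striatum, injected mecamylamine cuts visual responses and spares frontally evoked dopamine, yet local infusion removes over half of the latter. Injection probably misses a nicotinic component there, which is a risk to check in your rats.

Use a combined fiber and drug cannula, starting from the mouse protocol. Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min, and retest about 10 minutes into the flow. Compare with saline infusions in the same rats. Write those sessions into the project before proposing any claim of independence.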